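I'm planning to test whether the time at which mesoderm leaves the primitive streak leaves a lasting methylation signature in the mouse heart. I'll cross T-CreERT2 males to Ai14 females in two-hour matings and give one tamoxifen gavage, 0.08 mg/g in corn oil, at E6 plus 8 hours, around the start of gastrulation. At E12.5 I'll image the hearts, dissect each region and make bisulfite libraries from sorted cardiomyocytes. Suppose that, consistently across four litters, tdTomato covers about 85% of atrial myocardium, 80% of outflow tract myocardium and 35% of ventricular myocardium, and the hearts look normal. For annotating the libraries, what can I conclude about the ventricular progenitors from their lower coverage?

A cell turns red only if it or an ancestor held enough CreER while active tamoxifen was present. Coverage therefore reflects how strongly T was expressed, for how long, and how that period overlapped the drug.

After gavage, tamoxifen must be absorbed and metabolised, so recombination builds over roughly six to twelve hours and continues for a day or more. Your dose should be working well by late on the sixth day and through much of the seventh. Ventricular progenitors, especially those of the left ventricle, are expected to leave the streak around the start of that window, with outflow and atrial progenitors following. Early departure could thus lower their labelling.

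Now consider how large a difference needs explaining. If recombination is a random event accumulating with exposure, 85% coverage corresponds to about 1.9 units of exposure, 80% to 1.6 and 35% to 0.4. The gap is roughly fourfold. Three hours of overlap instead of twelve would produce it, but so would a quarter as much CreER over the same hours. T expression varies along the streak and over time, so that is quite plausible. CreER protein also lingers after departure, allowing an early cell with plenty of it to turn red while a later cell with little stays dark.

Other explanations are weaker. Two-hour matings and agreement across four litters make a staging accident unlikely. Ai14 expresses well in ventricular muscle, and normal anatomy argues against extensive killing of labelled cells. Faster ventricular growth would multiply red and dark cells alike, leaving their proportions unchanged.

You can conclude that ventricular progenitors recombined less often under this dose, but the coverage does not establish when they left the streak. Annotate the libraries by region, tdTomato status and gavage time, without calling the dark cells early or the red cells late. Otherwise, a methylation difference tied to streak position or T level could be recorded as a memory of timing. Earlier exit may well contribute, but I am quite sure these percentages cannot tell you how much.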